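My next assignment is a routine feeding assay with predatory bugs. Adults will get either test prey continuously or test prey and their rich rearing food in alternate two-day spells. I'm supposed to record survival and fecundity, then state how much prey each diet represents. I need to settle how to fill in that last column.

Normally I'd write 50% for alternation, but that assumes rich meals leave later feeding unchanged. Adult Orius majusculus alternating Ephestia eggs with young Spodoptera larvae remove about a third as many per prey period, or roughly a sixth overall. Other predators and foods could behave differently, so I need my own numbers.

I'll offer equal prey surpluses, subtract predator-free losses, and compare removal per living bug under both schedules. Continuous prey remains my worst case, and rich food alternating with no prey will show what the prey adds. I'll fill the column from the counts.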